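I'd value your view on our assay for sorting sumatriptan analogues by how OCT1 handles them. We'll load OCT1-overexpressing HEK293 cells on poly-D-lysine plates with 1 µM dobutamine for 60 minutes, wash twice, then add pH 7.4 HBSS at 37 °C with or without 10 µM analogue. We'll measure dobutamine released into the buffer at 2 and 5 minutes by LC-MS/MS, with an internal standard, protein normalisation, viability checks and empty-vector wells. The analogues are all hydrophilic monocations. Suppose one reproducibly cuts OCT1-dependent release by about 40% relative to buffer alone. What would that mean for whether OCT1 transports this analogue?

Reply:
The answer depends on what limits dobutamine's exit. In buffer alone, OCT1 carries it outward and returns empty for another molecule. An external substrate changes that return step, speeding release if the loaded carrier turns inward faster than the empty one and slowing it if the loaded carrier is slower. A compound that binds without crossing also slows release, by holding the carrier facing outward.

The numbers don't separate those last two cases. A pure blocker occupying about 40% of the carriers would give your result. So would a substrate occupying 80% of them and halving their cycling rate. Both are believable at 10 µM for hydrophilic monocations of this kind.

A transported analogue could also compete from inside. A well holds perhaps a microlitre of cell water under several hundred microlitres of buffer, so the external supply barely falls, while the membrane potential can concentrate a cation several-fold or more within the cells. Tens of micromolar inside within minutes is plausible for a good substrate, and that could hinder dobutamine binding at the inward face. Efficient transport could therefore contribute to the very decrease you might read as evidence against it.

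Other explanations are weaker. Blocking reuptake of released dobutamine would raise the amount in the buffer, which is the wrong direction, and dilution makes reuptake small anyway. Dobutamine's catechol can oxidise, but losses over five minutes should be modest and shared between conditions. Your empty-vector wells, internal standard and viability checks cover passive leakage, ion suppression and toxicity reasonably well.

I would read the 40% drop as good evidence that the analogue interacts with OCT1, with transport left undecided, and I'm confident this readout alone cannot settle it. Before classifying the compound, measure the analogue itself by LC-MS/MS in washed OCT1 and empty-vector cells after a minute or two of uptake. Clear excess accumulation in the OCT1 cells would make it a substrate, despite the reduced dobutamine release.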